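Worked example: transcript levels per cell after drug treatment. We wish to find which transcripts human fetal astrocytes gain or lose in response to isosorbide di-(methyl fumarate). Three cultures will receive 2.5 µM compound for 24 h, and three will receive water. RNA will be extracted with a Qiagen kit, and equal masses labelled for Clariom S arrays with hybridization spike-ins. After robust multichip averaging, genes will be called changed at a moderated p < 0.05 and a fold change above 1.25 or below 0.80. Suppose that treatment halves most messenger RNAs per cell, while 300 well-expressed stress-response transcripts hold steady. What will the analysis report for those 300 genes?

Let's follow one steady transcript, present at 100 copies per cell in both conditions, while a typical message falls from 100 to 50. Extraction recovers both similarly, but we leave the cell count behind when we take equal RNA masses. That mass is mostly ribosomal. If ribosomal RNA falls too, we load more treated cells and enrich our steady transcript immediately. If it holds, the halving survives into labelling, although loading equal amounts of amplified product can then erase it.

Could the spike-ins preserve the scale? They enter at hybridization, so they know nothing about cell number. Any remaining global difference then meets quantile normalization in robust multichip averaging, which forces all arrays to share one intensity distribution. The halved majority is lined up with the controls, lifting our steady transcript about twofold. Array compression might reduce that to roughly 1.5 to 1.9, but would have to remove about two thirds of the log change to bring it below 1.25, which is unlikely for well-expressed, unsaturated genes.

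We will therefore report most of the 300 as significantly upregulated, by up to about twofold, suggesting a stress response that was never induced, while the real losses go largely unreported. To measure changes per cell, we should add external RNA standards in proportion to cell number at lysis and normalize to those, without quantile normalization.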